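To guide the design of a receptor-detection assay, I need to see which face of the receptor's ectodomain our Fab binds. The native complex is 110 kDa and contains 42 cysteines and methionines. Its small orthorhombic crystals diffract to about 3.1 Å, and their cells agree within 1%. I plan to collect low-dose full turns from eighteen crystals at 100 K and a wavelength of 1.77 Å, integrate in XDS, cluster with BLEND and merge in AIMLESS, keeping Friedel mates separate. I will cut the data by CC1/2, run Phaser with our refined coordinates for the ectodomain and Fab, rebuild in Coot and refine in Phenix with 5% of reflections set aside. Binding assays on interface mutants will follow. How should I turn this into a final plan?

Eighteen crystals, a 1.77 Å beam and separate Friedel mates amount to a strategy for measuring weak sulfur anomalous differences. That effort pays when there is no other source of phases. I have refined coordinates for both partners and intend to use Phaser, so nothing downstream needs the signal from those 42 residues. The longer wavelength would bring more absorption error and could cost me weak high-angle data. Sulfur peaks might confirm the sequence register, but my models should already supply that.

Could molecular replacement give me the wrong face? Model bias is real at 3.1 Å, but it mainly threatens loops and side chains. A misplaced domain should show up in the likelihood scores, packing and free R. A lattice contact could resemble an interface, but the true one should engage the Fab's antigen-binding loops, and my mutants will test it independently. The more plausible snag is that the Fab elbow angle differs from my model, which could spoil a search with the whole Fab.

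Non-isomorphism worries me little, since the cells agree within 1% and BLEND and the merging statistics should expose outliers. Radiation damage may prevent one small crystal from giving a complete set, so merging remains useful. With orthorhombic symmetry I expect a handful to suffice, although their lifetime in the beam is still unknown.

I will collect low-dose full turns near 1.0 Å, processing as I go and stopping once the merged data are complete and further crystals no longer improve the outer-shell CC1/2. Friedel mates will be merged, as for any ordinary native set. In Phaser I will search with the ectodomain, the Fab variable module and the constant module as separate bodies. Rebuilding, refinement with 5% of reflections set aside and the binding assays will follow as planned, with mutants chosen from the centre of the footprint.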